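A bacterial geneticist would naturally assume that a strain catalogued as lacking the activator yqhC lacks only that. In fact, the library deletion runs into the gene it activates, so missing enzyme activity proves nothing about regulation.

A pharmacologist might similarly trust BRAF R509H to affect only the joining of two kinase molecules. It also reduces affinity for some drugs, so a weak response overstates the role of joining. In both cases, a side effect passes for the intended effect.

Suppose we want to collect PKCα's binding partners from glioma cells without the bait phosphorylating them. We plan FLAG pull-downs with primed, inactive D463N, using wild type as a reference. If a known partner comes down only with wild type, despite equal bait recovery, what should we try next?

| Tool | Meant to remove | May also remove |
|---|---|---|
| yqhC deletion | Activator | Target gene |
| R509H | Joining | Tight drug binding |
| D463N | Catalysis | Partner-binding shape |

We might wrongly decide that binding needs phosphorylation, and give up on inactive bait. Unlike an oversized deletion, this damage can't be read from the sequence.

D463N looks mild but weakens ATP binding over 1,000-fold, possibly explaining its abnormal behaviour in cells. Inactive D463H weakens it about 100-fold and can mimic or exaggerate wild type. Evidence across labs is mixed, so test this for your partner.

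Repeat the pull-down with both mutants, wild type and empty vector at matched levels, and titrate ATP and ADP against the purified baits. If D463H recovers the partner, binding can occur without the bait's catalysis.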